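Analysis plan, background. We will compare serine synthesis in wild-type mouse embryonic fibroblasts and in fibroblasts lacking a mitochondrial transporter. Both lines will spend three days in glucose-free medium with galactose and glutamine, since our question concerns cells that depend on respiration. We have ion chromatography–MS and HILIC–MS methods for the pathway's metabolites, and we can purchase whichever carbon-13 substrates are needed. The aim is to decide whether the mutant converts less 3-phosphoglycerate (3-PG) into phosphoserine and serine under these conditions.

**Tracer.** The first candidate will be a short pulse of [U-¹³C₆]glucose given to the galactose-grown cultures. Labeled glutamine would leave the medium's composition unchanged, but it can put little label into 3-PG, which leaves little to follow downstream. In some galactose-grown cells, a glucose pulse labels 3-PG well and exposes a synthesis block that growth on glucose hides. It has not been established for these fibroblasts, so a pilot will decide its use.

**Pilot procedure.**

1. Seed each line at a density that gives matching cell numbers at harvest, and grow both on galactose as planned.
2. Assign wells of each line to no pulse, a 10-minute pulse or a 30-minute pulse.
3. Spike the tracer into the existing medium, testing several doses.
4. Wash with warm 100 mM HEPES for ion chromatography, or with PBS for HILIC. Extract with 4:1 methanol/water at −20 °C.
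5. Measure pools and labeling of 3-PG and phosphoserine by ion chromatography–MS, and of serine by HILIC–MS.
6. Correct for natural abundance, then calculate each fully labeled fraction as M+3 divided by the sum of M+0 through M+3.

**Decision rules.** We will examine 3-PG first, since a poorly labeled precursor gives poorly labeled products even when the pathway is intact. If its labeling is low or differs between lines, we will adjust dose or time.

We will then compare product labeling with the unpulsed pools. For example, reduced phosphoserine labeling would agree with raised 3-PG and depleted phosphoserine in unpulsed mutant cells. If pool differences fade during the pulse or contradict the labeling, we will try shorter pulses or ¹³C₅-glutamine.

**Main analysis.** If 3-PG labels well and equally, and product labeling agrees with the unpulsed pools, we will fix that dose and time and compare the phosphoserine and serine M+3 fractions between genotypes.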